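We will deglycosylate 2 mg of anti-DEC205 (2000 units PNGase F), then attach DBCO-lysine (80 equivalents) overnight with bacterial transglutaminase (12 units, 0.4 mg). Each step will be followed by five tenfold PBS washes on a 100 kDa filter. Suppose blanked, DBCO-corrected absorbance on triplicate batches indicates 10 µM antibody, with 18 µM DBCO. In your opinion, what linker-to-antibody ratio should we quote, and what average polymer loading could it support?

Removing the Fc glycan exposes the conserved glutamine at position 295 to transglutaminase, giving one expected attachment site per heavy chain and two per antibody. Each attached DBCO can then react with one azide.

Leftover enzyme could add to the 280 nm absorbance and lower the apparent ratio, particularly as the transglutaminase starts at a fifth of the antibody mass. However, both enzymes are roughly 35–40 kDa, well below the filter cutoff. Even if they passed at only half the concentration in the retained solution, five tenfold washes would leave roughly 0.3%, or about 1 µg of transglutaminase beside up to 2 mg of antibody. That would not move the result. Free linker clears more readily still, from 80 equivalents to roughly 0.001.

Quote 18/10, or about 1.8 linkers per antibody, with the spread across your three batches. This is 90% occupancy of the two sites, and it could support an average of up to about 1.8 singly attached polymer chains per antibody if the click reaction goes to completion.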